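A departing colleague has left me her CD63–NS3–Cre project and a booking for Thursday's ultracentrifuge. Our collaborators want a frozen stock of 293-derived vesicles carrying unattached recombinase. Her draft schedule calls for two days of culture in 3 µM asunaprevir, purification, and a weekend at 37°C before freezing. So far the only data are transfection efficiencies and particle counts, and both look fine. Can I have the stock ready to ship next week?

Probably, but I must change the medium before I transfect. Her schedule counts on NS3 resuming work in purified vesicles, which it doesn't do to any useful extent. I'd be shipping intact fusion. Extra washing is no assured remedy either, as even drug-free vesicles stop cleaving.

The bulk culture will therefore go without inhibitor. Cutting seems to lag enough for CD63 to carry some Cre inside first. At 48 hours I'll clear the serum-free medium by differential centrifugation, float the vesicles through iodixanol and wash in PBS, keeping everything at 4°C. They go straight to −80°C on Thursday.

Her drug condition becomes a small marker for uncut protein, next to an unanchored Cre control. From an anti-Cre blot I'll report free signal over total signal, and free signal per particle. Proteinase K, with and without detergent, will tell me whether that protein is enclosed.

I'm tempted by withdrawing the drug a day early, but that's untested and would need a drug-free comparison and a cleavage time course. If yield disappoints, I'll try a DnaB mini-intein modified for C-terminal cleavage.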